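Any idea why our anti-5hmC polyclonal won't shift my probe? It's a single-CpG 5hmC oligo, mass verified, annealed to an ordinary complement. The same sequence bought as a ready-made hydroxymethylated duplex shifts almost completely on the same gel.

The likeliest cause is the ordinary complement. Your probe has 5hmC opposite unmodified C, whereas the bought duplex probably has it on both strands. A polyclonal can barely bind 5hmC/C, even at high concentration, yet bind both 5hmC/5hmC and 5hmC/5mC. Check the supplier's specification, including whether every cytosine is modified.

This may vary with antibody lot and sequence, so test yours. Order the complement with 5mC and with 5hmC at the CpG, then compare 5hmC/C, 5hmC/5mC and 5hmC/5hmC in one antibody titration, with C/C and 5mC/5mC controls. Anneal with excess unlabelled strand so leftover single-stranded probe can't mimic duplex binding. If a modified complement restores the shift and the controls stay unbound, you have your answer.

Poor annealing is less likely, but check that your free probe migrates with the bought duplex. If it doesn't, reanneal in 50 mM NaCl, cooling slowly from 95 °C.

If you need to detect the hemi-modified probe, try a denaturing dot blot, or label it with azido-glucose and biotin and shift it with streptavidin.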